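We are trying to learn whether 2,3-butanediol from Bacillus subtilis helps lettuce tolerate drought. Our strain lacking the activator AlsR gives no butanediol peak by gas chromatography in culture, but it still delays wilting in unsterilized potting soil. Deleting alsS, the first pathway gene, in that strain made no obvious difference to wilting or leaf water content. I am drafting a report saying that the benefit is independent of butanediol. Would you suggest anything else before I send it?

For now, say only that alsS is dispensable in that background. AlsR activates the genes that make acetoin, but the enzyme that reduces acetoin to butanediol, BdhA, is encoded separately. Many soil microbes release acetoin. Both your strains might therefore produce butanediol in pots despite their blank culture traces, and comparing them would miss its contribution however often you repeated it.

1. Map the possible entry points. Acetoin is the main concern because it is stable enough to pass between cells and lies beyond your deletion.

2. Make an in-frame bdhA deletion in the alsR strain. Compare alsR, alsR alsS and alsR bdhA on lettuce in the same unsterilized soil, alongside uninoculated plants. Give this comparison priority.

3. Culture all three with and without acetoin. Measure butanediol by gas chromatography, and test the same treatments for their effect on wilting in otherwise sterile seedlings. Include solvent and acetoin-only controls. Acetoin can affect plants directly, so find a dose that is inactive alone and does not inhibit the bacteria. Check that the bdhA deletion really stops conversion, since other dehydrogenases may leave some activity.

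4. Combine the results. If only the bdhA deletion weakens the benefit in soil, and acetoin rescues the other two strains but not that one, butanediol is probably being made from outside precursor. If both deletions weaken it, internal synthesis is likely. If neither does and conversion is blocked, your strain's butanediol is probably dispensable under these conditions.

5. Restore bdhA to see whether the benefit returns, compare root colonization, and measure acetoin and butanediol in the pots. For a cross-feeding test, use an acetoin donor that cannot make butanediol, so that any product can be attributed to your strain.

The evidence for such bypass in soil is narrow and concerns a different bacterium and compound. Your original conclusion may hold, and these tests will show whether it does.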